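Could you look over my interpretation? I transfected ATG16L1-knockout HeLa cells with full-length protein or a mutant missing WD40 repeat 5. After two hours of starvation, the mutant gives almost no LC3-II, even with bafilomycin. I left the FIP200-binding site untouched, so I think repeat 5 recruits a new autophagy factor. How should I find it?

Test for a broken propeller first. Deleting any single repeat can essentially abolish canonical lipidation, and FIP200 binding can fail despite an intact site. Compare stable, expression-matched full-length, repeat-deleted and whole-domain-deleted lines with the knockout, and co-immunoprecipitate FIP200. If losing all seven repeats does less harm, suspect interference from the remnant.

Even whole-domain removal can delay lipidation by hours and suppress basal turnover. Sample at 0, 1, 3, 6 and 12 hours, with and without bafilomycin, and measure untreated protein degradation separately. Findings vary between labs, so verify both patterns in your cells.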